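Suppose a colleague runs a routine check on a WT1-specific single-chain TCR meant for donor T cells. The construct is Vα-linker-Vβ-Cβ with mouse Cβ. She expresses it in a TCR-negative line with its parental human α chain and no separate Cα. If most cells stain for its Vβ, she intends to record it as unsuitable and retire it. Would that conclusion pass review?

It would not. Her assay shows that the chains can pair, but full-length human β can eliminate most such pairing. She should make a CDR3α mutant that reaches the surface with Cα yet binds no multimer. She should then add parental α, with and without a human β of another Vβ family. Recovered multimer binding reveals Vα replacement. Even if β erases it, hybrids can still function in primary T cells overexpressing that α. She should hold on to the construct and test binding and function there before ruling on it.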